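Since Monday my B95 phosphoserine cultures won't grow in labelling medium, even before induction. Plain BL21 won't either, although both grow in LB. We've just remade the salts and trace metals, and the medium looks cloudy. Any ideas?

The new salts or trace metals are almost certainly at fault, since plain BL21 fails too. Cloudiness suggests precipitated metal phosphates, from wrong pH, overconcentrated metals or mixing order. Excess metals can also be toxic.

Check that the medium is around pH 7 to 7.4, then recheck dilutions, hydrate forms and the ammonium chloride. Remake it by diluting the salts first, then adding separately sterilised magnesium sulfate to 2 mM, calcium chloride to 0.1 mM and finally the metals, while stirring.

To find the culprit, grow BL21 overnight in 5 mL of borrowed, unlabelled M9, swapping in each new stock separately. BL21 grows without added trace metals, so include a tube without them. If your B95 is ΔserB, it will still need serine or a labelled hydrolysate.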